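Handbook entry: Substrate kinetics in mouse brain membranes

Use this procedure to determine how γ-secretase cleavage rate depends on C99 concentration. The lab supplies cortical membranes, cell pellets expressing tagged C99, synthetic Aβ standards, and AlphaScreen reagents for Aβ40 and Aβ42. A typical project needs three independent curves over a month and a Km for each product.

Most people would begin by freezing one large C99 batch for consistency. However, stored substrate can remain highly active at saturation while giving scattered, lagging or stepped signals at low concentrations, especially after a week at −80°C. Aβ aggregates probably bridge the beads, inflating the signal most when product is scarce.

1. Purify C99 anew for every run, and start reactions immediately after eluting, neutralizing and quantifying it. This matters most, because Km depends on the low points. Run any comparisons side by side.
2. During purification, solubilize membranes in freshly made 1% CHAPSO, dilute, and preincubate at 37°C for two to three hours to raise activity. Assay at 0.25% CHAPSO.
3. Set the incubation from a time course, since Aβ40 initially lags by roughly 10 minutes and Aβ42 by 30. Read promptly, as aggregation grows with time.
4. Dilute samples below 5 nM C99 and match the standards, because C99 competes for the N-terminal antibody. If Aβ drops below the linear range, roughly 0.25–20 nM, dilute less and calibrate at that C99 concentration.
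5. Serially dilute actual reactions, particularly those with little substrate, because synthetic standards cannot reveal the artifact. Concentration times dilution factor should agree within replicate error. If no range passes, start over with new C99, since replication cannot remove bias. Any frozen stock must pass this test before you rely on it.
6. Fit validated rates to v = Vmax[S]/(Km + [S]). Report each product's apparent Km, because the Aβ40 share falls as substrate rises. Consider cooperativity only if lags or steps recur with fresh material.

The storage effect is a qualitative observation from one laboratory, and aggregation is inferred. A week is not a proven safe limit, and the size and direction of the Km error are unknown, so always perform step 5.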